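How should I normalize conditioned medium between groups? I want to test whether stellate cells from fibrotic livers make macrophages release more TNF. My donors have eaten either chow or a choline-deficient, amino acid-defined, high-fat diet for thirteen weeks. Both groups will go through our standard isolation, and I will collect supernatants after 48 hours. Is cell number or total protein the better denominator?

Conditioned medium collects products from everything you plate. With this diet, that can include bacteria, probably from the gut, even when chow cultures stay clean. These can raise TNF whatever your denominator. For both groups, add penicillin (200 U/mL), streptomycin (200 µg/mL) and gentamicin (70 µg/mL) to digestion and all subsequent buffers. Keep antibiotics in the medium, and check endotoxin, which outlasts killed bacteria.

Then normalize to manually counted live cells. Expect fragile, green-autofluorescent cells rich in droplets despite fibrosis. They appear stellate, but verify with desmin, CD45 and F4/80.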